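Anyone buying the yeast Pichia pastoris X-33 would assume from its wild-type label that it needs no amino acids. In fact it makes histidine inefficiently, and grows slowly without a supplement. Replicate flasks can agree closely and all underestimate the maximum growth rate. When an accepted stock has a handicap, repeating the measurement repeats the handicap.

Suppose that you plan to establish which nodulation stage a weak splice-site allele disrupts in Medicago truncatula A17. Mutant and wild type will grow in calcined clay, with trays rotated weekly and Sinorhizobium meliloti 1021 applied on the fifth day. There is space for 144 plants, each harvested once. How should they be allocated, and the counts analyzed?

Every pot, like every flask, would share one accepted stock. Strain 1021 is suboptimal on A17, and can exaggerate a weak allele's early delay while wild-type timing looks normal. More plants could simply make a misplaced stage more convincing. Unlike the yeast's handicap, this effect is unexplained and thinly documented, with no known supplement to correct it. Spend some replicates on another partner before assigning a stage.

1. Cross the two plant genotypes with two inocula in a factorial design, using 1021 and highly compatible S. medicae WSM419 at equal density.
2. Harvest twelve plants per combination around days 4, 10 and 18.
3. Analyze primordia, white nodules and pink nodules separately, testing the genotype-by-strain interaction.
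4. Credit the allele with defects present under both inocula, and label those that change as strain-dependent.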